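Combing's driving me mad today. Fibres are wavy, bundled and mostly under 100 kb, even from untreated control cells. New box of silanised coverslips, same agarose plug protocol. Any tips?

I'd suspect the new coverslips first. Poor or uneven silanisation anchors DNA badly, giving wavy, bundled fibres that look short because they are understretched. Comb the same DNA onto a new coverslip and one from an old or borrowed good batch, then check both with YOYO-1. If only the old one works, ask for a replacement lot. A water drop is an even quicker check, as it should bead up equally on both. Keep the box dry and let it reach room temperature before opening.

If both comb badly, look at the solution. Make fresh MES at your usual pH, typically 5.5 to 5.7, since attachment is very sensitive to it. Leftover agarose also causes bundles, so melt at 68°C for 20 minutes, cool to 42°C and digest overnight with fresh beta-agarase. If the fibres are crowded, dilute two- to fourfold.

Fibres that straighten but stay short mean broken DNA. Pour rather than pipette, never shake the melted plug, and let the reservoir settle to room temperature before combing at about 300 µm per second, away from vibration. If that fails, run part of a plug on a pulsed-field gel. A low smear means making new plugs with fresh proteinase K and EDTA.

Keep your valuable plugs unmelted in EDTA at 4°C until a control gives straight fibres of several hundred kilobases.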